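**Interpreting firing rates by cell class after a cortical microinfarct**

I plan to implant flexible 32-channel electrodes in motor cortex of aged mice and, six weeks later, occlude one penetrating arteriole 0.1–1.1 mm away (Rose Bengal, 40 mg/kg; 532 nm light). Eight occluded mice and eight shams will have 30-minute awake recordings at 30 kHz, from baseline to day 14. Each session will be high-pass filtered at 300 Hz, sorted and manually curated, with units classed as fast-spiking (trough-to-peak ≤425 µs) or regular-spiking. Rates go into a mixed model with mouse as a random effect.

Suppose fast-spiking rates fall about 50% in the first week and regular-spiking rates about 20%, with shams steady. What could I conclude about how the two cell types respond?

Your classes depend on spike width, so I would first ask whether injury could move units across the 425 µs line. Depolarisation and oedema can alter waveforms, but cortical widths usually form two clusters, and modest shifts affect only the few units between them. For a rough illustration, take fast-spiking cells at 15 Hz and regular-spiking cells at 4 Hz. Halving the fast-spiking mean by contamination would require about two thirds of that class to be mislabelled regular-spiking cells. Broadening is the likelier injury effect, and it would mainly shrink the narrow group, lowering its mean only if the fastest cells left preferentially. Misclassification is therefore unlikely to explain your gap, and width histograms for each day would reveal a shift that large.

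The sample could also change, because you sort each session separately and dead or silent neurons drop out. Losing slow regular-spiking units would make that class look less affected. However, disguising a true 50% fall as 20% would take the loss of nearly 40% of those units even if they all went silent, with little matching loss of fast-spiking units. Heavy loss is plausible beside the core, but it should affect both classes and would be obvious in unit counts plotted against distance.

With reasonably stable widths and no such lopsided loss, you could conclude that recorded fast-spiking cells, putatively parvalbumin interneurons, are proportionally more suppressed than regular-spiking cells during the first week. Support that with the class by treatment by time interaction on a log scale, since baseline rates differ. The result describes the activity of the detectable populations. It does not tell you whether fast-spiking cells are intrinsically more vulnerable or have simply lost more excitatory drive.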